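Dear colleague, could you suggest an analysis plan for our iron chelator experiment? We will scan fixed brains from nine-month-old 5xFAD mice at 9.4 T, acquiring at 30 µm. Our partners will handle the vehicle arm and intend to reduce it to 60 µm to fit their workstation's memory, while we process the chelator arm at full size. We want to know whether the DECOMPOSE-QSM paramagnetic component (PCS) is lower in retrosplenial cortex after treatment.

The most important change is to analyze both arms at one voxel size. Downsampling this kind of data pushes PCS up and diamagnetic magnitude down, so your vehicle arm could make an inactive chelator look effective. Here is what I would do.

1. Agree on a single pipeline with your partners, including the downsampling step.
2. Crop your k-space to give 60 and 90 µm voxels without changing the field of view.
3. Redo unwrapping, background removal, inversion and decomposition at each size. Binning your final maps would miss those stages.
4. Track both components in the same retrosplenial outline, clear of large vessels and artifacts. The gain in PCS and loss of diamagnetic magnitude from 30 µm show how much resolution alone contributes.
5. If they shift, try plaque-free cortex too. Much less movement there implicates plaques, while similar movement suggests processing or other structure.

PCS is not specific to iron, so reserve tissue for an iron assay. Then judge the chelator with both arms at 60 µm.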